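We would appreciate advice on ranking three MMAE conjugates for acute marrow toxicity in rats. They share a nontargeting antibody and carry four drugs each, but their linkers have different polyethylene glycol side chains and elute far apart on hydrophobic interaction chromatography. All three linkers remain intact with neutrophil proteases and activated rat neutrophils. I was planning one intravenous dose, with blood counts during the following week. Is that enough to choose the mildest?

Yes, that design suits your question. A short screen can mislead when linkers differ in susceptibility to neutrophil proteases, because that injury seems to accumulate and may take several weekly doses to appear. All of yours resist those enzymes. They differ in hydrophobicity, which is the property that early marrow suppression appears to follow.

1. Confirm drug loading, aggregate content and free MMAE in each batch, so that a preparation defect does not decide the ranking.

2. Compare nonspecific binding. Incubate fluorescently labeled conjugates in plasma at 37 °C for 96 hours, then quantify high-molecular-weight species by size-exclusion chromatography.

3. Randomize five or six rats, matched for age and sex, to vehicle and to each conjugate. Record baseline weights and blood counts.

4. Give one intravenous injection on day 1, using the same dose for all conjugates. A reasonable reference is 10 mg/kg, but hydrophobic conjugates can deplete marrow severely at that level. Pilot your most hydrophobic candidate and reduce the common dose if necessary.

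5. Monitor weight and condition daily. Count reticulocytes and neutrophils on days 5 and 8, since the earlier sample can catch a dip that is already recovering by the later one. Save plasma to compare antibody exposure.

6. Necropsy on day 8 and have a blinded reader grade erythroid and myeloid cellularity in sternum and femur.

7. Express counts relative to same-day vehicle controls and rank the candidates by depth of suppression, checking that histology agrees. If all three empty the marrow, repeat at a lower dose.

Expect the stickier conjugates to tend toward greater reticulocyte loss, although the relationship is imperfect. If the order surprises you, examine clearance and batch quality. Advance the mildest candidate that retains adequate exposure. It will still need routine repeat-dose safety testing during development, but this acute ranking can proceed as you planned.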